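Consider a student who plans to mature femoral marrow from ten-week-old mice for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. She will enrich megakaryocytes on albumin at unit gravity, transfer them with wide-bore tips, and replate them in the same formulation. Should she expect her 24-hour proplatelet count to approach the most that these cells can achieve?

Shear damage comes to mind with such large cells, but her gentle handling gives little reason to fear it.

Notice instead that a single recipe is expected to support two different cell cycle states. Where preparation requires cycling and completion favours arrest, a medium good for one can hold back the other. Her cells become polyploid by cycling, but put out proplatelets almost solely in G1. With serum probably driving them onward, her count may well fall short of their capacity.

She can expect a better chance of a high yield by maturing in serum, washing gently without it after enrichment, and resuspending immediately in warm, serum-free DMEM. This appears to arrest mature cells in G1, and works even when hirudin is omitted. Since the gain is not seen consistently across laboratories, she should measure it by splitting at least three independent preparations between the media at constant thrombopoietin, checking viability and absolute counts as well as percentages.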